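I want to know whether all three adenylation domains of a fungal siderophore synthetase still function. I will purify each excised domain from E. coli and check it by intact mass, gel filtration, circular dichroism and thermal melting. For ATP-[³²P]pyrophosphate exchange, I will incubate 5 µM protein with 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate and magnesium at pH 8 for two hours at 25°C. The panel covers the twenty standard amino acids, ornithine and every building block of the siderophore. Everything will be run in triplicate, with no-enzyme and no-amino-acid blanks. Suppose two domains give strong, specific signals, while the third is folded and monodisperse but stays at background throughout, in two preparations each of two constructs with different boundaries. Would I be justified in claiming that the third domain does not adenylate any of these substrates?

Your controls deal well with the ordinary reasons for a dead protein. Intact mass excludes truncation, the folding measurements argue against gross misfolding, and two preparations of two constructs make a bad batch or one unlucky boundary unlikely. The two active domains show that the label and shared reagents work. Weak binding is also a poor explanation with 5 mM substrate, plenty of enzyme and two hours, and your panel includes the building blocks this domain would be expected to use.

But what does a domain have to do to put label into ATP? It must form the aminoacyl adenylate, release the pyrophosphate it has just made, bind a labelled one and run the reaction backwards, many times over. Your claim concerns only the first of those steps. A domain that holds its pyrophosphate tightly, or closes over the adenylate until a carrier domain arrives, could adenylate perfectly well and exchange almost nothing. The other two domains cannot vouch for it, because these rates belong to each active site.

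Such a domain would give exactly your result. It would be folded and monodisperse, and it would stay at background in every preparation. Changing the boundaries would not help if both constructs lack the partner that lets the cycle continue. You could then describe a working module as defunct and go on to propose, wrongly, that another domain acts twice to build the siderophore. Further exchange replicates would not reveal the error.

I cannot tell from these facts whether the domain is inactive, and it may well be. I am confident, though, that you could claim only that the excised domain shows no detectable exchange with these substrates under these conditions. Before going further, express it with its own carrier domain in the phosphopantetheinylated form and look directly for amino acid loading by intact mass, with one active module treated identically as a positive control. Loading would demonstrate adenylation, while its absence would considerably strengthen your case for lost function.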